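Find a gene raised in zebrafish larvae after days in the kinase inhibitor flavopiridol, and you might decide that the kinase represses it. Yet that gene can fall at first. Despite fresh drug daily, the kinase's target regains its phosphorylation, possibly through feedback. A treatment can remain in place while its effect slips away.

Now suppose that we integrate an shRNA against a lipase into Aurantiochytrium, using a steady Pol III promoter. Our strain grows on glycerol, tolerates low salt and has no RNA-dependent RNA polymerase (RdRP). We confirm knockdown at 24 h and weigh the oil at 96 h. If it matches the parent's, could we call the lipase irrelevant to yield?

We would be letting an early check vouch for days of treatment, and responses often weaken over such spans, probably through adaptation. The steady promoter is our daily dosing, and lipase mRNA is our phosphorylation. If that message returns before oil breakdown begins, we could dismiss an enzyme that matters.

In the related Schizochytrium, shRNA knockdown does fade during culture, even when the promoter's native transcript stays flat. The suspected reason differs from the fish's: there is no RdRP to amplify silencing. Supplying one recovers roughly 20% at 96 h, which gives a provisional discount on early measurements in that host.

For our organism, fading is only a suspicion, and we cannot borrow the number. Before judging the lipase, measure its mRNA against the parent's at 24, 60 and 96 h in three independent transformants.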